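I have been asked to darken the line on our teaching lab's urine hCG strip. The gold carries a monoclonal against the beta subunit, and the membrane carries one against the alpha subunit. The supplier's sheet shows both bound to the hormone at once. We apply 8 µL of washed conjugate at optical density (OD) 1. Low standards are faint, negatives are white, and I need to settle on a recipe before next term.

The usual move is to add conjugate until background objects, and its flaw is that extra detector can sometimes hide the sites needed for capture. That concern arises when one clone does both jobs or two clones have overlapping epitopes. My antibodies recognize different subunits and bind simultaneously, so they are not competing for a site. I can go ahead with ordinary optimization, and more gold is a sensible thing to try.

First I will confirm how much antibody stabilizes the colloid. I will add a range of amounts to OD 1 gold, add salt, and take the lowest that leaves A540/A620 around 3.

Then I will prepare the routine coating series at 0.5, 1, 1.5 and 2 times that amount, block and wash each batch, and read the spectra. Even a compatible pair can give more signal with a lighter coat, apparently through less aggregation, so I won't assume the heaviest is best.

Keeping the volume at 8 µL, I will take each batch through OD 1, 2, 4, 6 and 8, with 0.5 included to bracket our present setting. Each condition gets duplicate strips with negative urine, a low standard in urine and a clear positive. I will record both line intensity and background.

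I will adopt the darkest stable condition whose negatives stay white, testing further out if it is at the end of a range. Should that still be too pale, more capture antibody or a different buffer comes next.

Finally, I will run replicate dilution series with both recipes to see whether the detection limit has moved. Dose responses are inconsistent from lab to lab, so anyone reusing these notes should check on their own strips. I see no reason to change this antibody pair.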